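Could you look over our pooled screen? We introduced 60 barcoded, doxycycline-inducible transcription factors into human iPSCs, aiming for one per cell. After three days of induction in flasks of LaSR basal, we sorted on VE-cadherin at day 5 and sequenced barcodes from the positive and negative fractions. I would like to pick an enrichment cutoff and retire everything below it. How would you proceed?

Hold off on the cutoff. Every barcode experienced the same medium and handling, and those conditions penalize factors unequally. Deeper sequencing cannot reveal conversion that never happened. ETV2 may convert only a third of cells in LaSR basal yet nearly all in plain DMEM/F12, while SOX17 can gain roughly tenfold from sparse replating alone.

1. Divide the library into six arms: LaSR basal, mTeSR and plain DMEM/F12, each with and without passaging. Match growth factors and maintenance medium, and include uninduced controls.
2. Lift the passaged arms with Accutase on day 2. Seed about 18,000 cells/cm² on laminin-511 fragment with doxycycline and 5 µM Y-27632, using enough flasks to preserve barcode coverage.
3. Sort on day 5 and calculate enrichment within each arm. Advance factors that enrich reproducibly in any arm.
4. Retest those individually in another line, counting converted cells, because passaging may select cells as well as help them convert.

Support for replating beyond SOX17 is thin. Retire a factor if it is demonstrably expressed but stays weak across media, densities and induction lengths.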